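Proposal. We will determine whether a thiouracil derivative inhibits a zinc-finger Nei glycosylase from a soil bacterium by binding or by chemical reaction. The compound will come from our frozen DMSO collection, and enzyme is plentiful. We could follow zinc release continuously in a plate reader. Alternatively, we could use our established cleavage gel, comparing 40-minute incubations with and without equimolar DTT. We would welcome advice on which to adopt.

Review. The options differ in whether they observe a process or only its outcome. Where injury is irreversible, reducing its speed may scarcely change the total present much later. A test that waits for the outcome can therefore score real protection as none.

On your gel, DTT might delay oxidation of the finger and still leave two nearly identical lanes, which you would take as evidence of simple binding. This is a known hazard with 10 mM 2-thioxanthine and the related glycosylase Fpg, where equimolar thiols cut the rate of zinc loss by no more than half. The inhibitor of Fpg is actually a disulfide generated in DMSO stocks, the pure thione being inactive at 400 µM. Your derivative may behave similarly, but that needs testing.

Take the plate reader route. Begin by checking the stock for disulfide by LC-MS and preparing a fresh, DMSO-free comparison. Use 5 µM enzyme and 100 µM PAR indicator without EDTA, reading at 500 nm for an hour against zinc standards with and without compound. Fit rates side by side with no reductant, equimolar DTT and fivefold excess TCEP, which should suppress release if a disulfide is responsible. Since chelation or unfolding can also free zinc, confirm oxidation by non-reducing mass spectrometry.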